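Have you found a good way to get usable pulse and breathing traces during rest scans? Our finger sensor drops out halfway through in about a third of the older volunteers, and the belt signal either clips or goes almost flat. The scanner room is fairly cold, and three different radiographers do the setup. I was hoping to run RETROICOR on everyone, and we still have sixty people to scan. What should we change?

The pulse dropout is most likely from cold fingers, since circulation falls as people lie still, and the belt trouble from inconsistent placement and tension. I'd make these changes:

1. Warm the hand for five minutes beforehand with a warm pack, remove the pack, and cover the hand and body with a blanket.

2. Put the sensor on an index or middle finger without nail varnish. Tape the cable with some slack, but avoid squeezing the fingertip. If the trace stays weak, try another finger, a toe or an MR-compatible ear sensor.

3. Fit the belt with the person lying down, wherever breathing moves them most, usually the upper abdomen or lower ribs. Allow about two fingers underneath. Clipping usually means too much tension or gain, while a flat trace suggests slackness or poor placement. If it stays flat when you stretch the belt by hand, check for leaks or loose connections.

4. Give all three radiographers one checklist with a photograph. Require 30 seconds of clean traces with the table in the bore, including a deep breath that barely clips, if at all. Recheck just before the rest run.

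5. Move the rest run earlier if the study design allows, and save scanner triggers with the traces, because RETROICOR depends on accurate timing.

Sort the existing failures by radiographer first. Clustering points to setup, gradual pulse fading to cold, and abrupt loss to slippage or a faulty cable or battery. Then try the new routine on five volunteers, inspecting each recording that day.

Some existing data will be recoverable. Brief belt clipping can be interpolated, and the PhysIO toolbox handles noisy pulse traces well, but minutes of missing pulse can't be interpolated. For those runs, use whichever trace survived. If many remain incomplete, I'd use ICA-FIX or aCompCor for everyone and RETROICOR as a sensitivity analysis, so that the denoising method isn't confounded with age.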